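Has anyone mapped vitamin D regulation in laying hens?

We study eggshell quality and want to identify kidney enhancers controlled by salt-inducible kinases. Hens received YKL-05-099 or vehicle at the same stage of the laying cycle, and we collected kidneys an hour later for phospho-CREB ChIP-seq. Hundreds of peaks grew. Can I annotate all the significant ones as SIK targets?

Best answer: A comparison with vehicle captures everything the drug does to the bird, including changes in its hormones. YKL-05-099 can push up parathyroid hormone (PTH) in mice. PTH acts upstream of SIKs and also drives CREB phosphorylation, so it could account for many of your peaks. The mouse evidence is mixed and may not carry over to hens, which makes blood sampling your first job.

Using an assay validated for chicken PTH, cover 30 minutes through 24 hours, especially the first three hours. Follow FGF23 too if you can. Calcium readings cannot stand in for these.

Next, find a structurally unrelated inhibitor that leaves PTH alone, starting with SK-124. Run both drugs alongside their vehicles and injected PTH, working out each harvest time separately. Add CRTC2 ChIP to show that both drugs reached their target.

For each enhancer, divide treated normalized read density by the vehicle value. Annotate gains seen with both inhibitors as probable SIK effects. Label gains limited to PTH and a PTH-raising drug as probably indirect, and test them by blocking the hormone.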